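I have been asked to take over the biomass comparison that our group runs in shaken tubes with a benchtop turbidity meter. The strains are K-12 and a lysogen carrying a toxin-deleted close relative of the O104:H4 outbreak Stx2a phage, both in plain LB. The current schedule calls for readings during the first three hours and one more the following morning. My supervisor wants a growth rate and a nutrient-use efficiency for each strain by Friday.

The overnight gap is what worries me. Lysogens of the outbreak phage and its close relatives can keep pace with the parent, peak as stationary phase begins, then drop to about 10-30% of its final turbidity. The likely cause is prophage induction, even with no inducer present. Our schedule would miss the peak, and I would mistake lost cells for inefficient feeding.

I can't assume that outcome here. The evidence is narrow, toxin-deleted versions are untested, and aeration in our tubes may matter. Nor is it true of Stx2a phages as a class, since uninduced 933W can yield no detectable phage. I'll run a pilot and check phage release alongside it.

I'll stagger the tubes to cover all 24 hours, then calculate 1 − final/peak. I'll also save exponential starter and unspun final culture for qPCR. For each sample I subtract the chromosomal Ct from the phage Ct. Final minus starter gives ΔΔCt, and 2^(−ΔΔCt) gives the fold increase.

A decline with a large increase points to lysis. Any claim about efficiency must wait for minimal-medium cultures, each with its own copy check.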